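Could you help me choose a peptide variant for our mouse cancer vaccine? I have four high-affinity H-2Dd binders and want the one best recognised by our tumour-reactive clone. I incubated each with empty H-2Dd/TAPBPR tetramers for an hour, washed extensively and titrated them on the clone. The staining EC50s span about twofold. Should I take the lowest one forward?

Remake all four with overnight loading at 4 °C, using a tenfold molar excess of peptide over MHC monomer, before ranking them. Even strong binders leave TAPBPR attached to H-2Dd after an hour, and washing removes only freed chaperone. This can inflate EC50 roughly 2.5-fold, enough to explain your entire spread if the variants load unequally. The estimate rests on one peptide, so check each variant. After biotin blocking and washing, confirm by SDS-PAGE that the 45–50 kDa TAPBPR band has disappeared, using a no-peptide control. Then repeat your titrations and choose.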